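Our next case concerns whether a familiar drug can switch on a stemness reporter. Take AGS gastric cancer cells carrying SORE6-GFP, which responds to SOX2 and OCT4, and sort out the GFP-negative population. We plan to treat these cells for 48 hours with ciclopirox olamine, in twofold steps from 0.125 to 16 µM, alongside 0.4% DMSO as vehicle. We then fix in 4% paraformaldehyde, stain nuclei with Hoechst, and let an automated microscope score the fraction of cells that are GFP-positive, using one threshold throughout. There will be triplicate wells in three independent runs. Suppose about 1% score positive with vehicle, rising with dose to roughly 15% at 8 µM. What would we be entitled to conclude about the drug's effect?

Your signal starts with the sorted cells, so I would first ask whether the drug merely enriches positives that escaped the sort. Going from 1% to 15% requires about a seventeenfold advantage over the negatives. Ciclopirox chelates iron and arrests division, but if positives kept doubling daily while every negative stopped, you would gain only about fourfold. The rest would require heavy selective death or detachment during fixation, which your nuclear counts would reveal. Enrichment alone is unlikely.

Next, transcription has to become GFP protein. Iron chelation stabilizes HIF and alters transcription broadly, so the minimal promoter could become more active without SOX2 or OCT4. Arrested cells also stop diluting GFP, although that matters little with the usual destabilized reporter. Even a modest shift could carry dim cells over a fixed threshold, so this limits what you can say about mechanism.

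Finally, the microscope counts any green light surviving fixation. Ciclopirox absorbs in the ultraviolet and should contribute little under GFP excitation. Fixation background is shared with vehicle, and stress autofluorescence is unlikely to mimic clearly positive cells, which treated parental cells would confirm.

Provided cell numbers have not collapsed, you can conclude that ciclopirox dose-dependently switches on reporter signal in previously negative cells, raising the positive fraction about fifteenfold at 8 µM. Attributing that to SOX2 or OCT4 requires a matched reporter lacking the binding sites, or knockdown. Claiming stemness requires a functional test, such as sphere formation after washout.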